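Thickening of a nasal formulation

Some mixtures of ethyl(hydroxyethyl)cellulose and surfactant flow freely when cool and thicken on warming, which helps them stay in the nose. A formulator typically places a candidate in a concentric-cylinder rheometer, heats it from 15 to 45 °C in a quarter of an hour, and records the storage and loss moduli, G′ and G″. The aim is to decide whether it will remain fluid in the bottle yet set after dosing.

A rheometer logs the temperature of its sensor, which during heating may be either warmer or cooler than the sample. The reading exceeds the true value by approximately r(τsample − τsensor), where r is the heating rate and each τ is a lag time. A sensor half a minute behind the liquid would thus read 1 °C low at 2 °C/min. Correcting downward for a supposedly lagging sample would enlarge that error.

To find the direction, heat fresh aliquots at several rates from 0.2 to 2 °C/min. Plot the temperature of the G′ upturn against rate, and use the value at which the slow runs level off. Sensor lag is only a plausible cause of low readings, and experience varies among laboratories, so verify any offset with a thermocouple in the formulation.

Even an accurately located upturn may mark association ahead of gelation and clouding. Before claiming that the product sets, use isothermal sweeps to find the temperature at which G″/G′ no longer depends on frequency.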